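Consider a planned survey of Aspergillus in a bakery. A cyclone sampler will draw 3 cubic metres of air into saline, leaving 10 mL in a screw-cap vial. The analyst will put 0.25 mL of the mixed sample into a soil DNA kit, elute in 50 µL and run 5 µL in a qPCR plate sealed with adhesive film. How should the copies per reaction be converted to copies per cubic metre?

The spores arrive in a glue-free suspension, and the only film is the lid on the qPCR plate. That determines which steps enter the calculation.

Let C be target copies per cubic metre and e the collection efficiency. The vial holds 3eC copies. A fraction 0.25/10 enters the kit, a fraction r survives extraction, and 5/50 of that enters the reaction. The measured copy number is therefore

q = 3eC × (0.25/10) × r × (5/50),

which gives C = q/(0.0075er).

Had the spores been caught on adhesive PCR film, soaked off in acetone or ethanol and dried down, overall recovery could have fallen to zero, according to limited evidence that leaves the cause open. No conversion can repair a zero. One would then bead-beat the film itself and spike-test any unfamiliar adhesive, even one that remained intact.

Here there is no release step, and the aliquot goes straight into lysis. Use the ordinary kit extraction with routine controls, and report q/0.0075 as recovered copies per cubic metre, correcting for e and r only if you have measured them.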